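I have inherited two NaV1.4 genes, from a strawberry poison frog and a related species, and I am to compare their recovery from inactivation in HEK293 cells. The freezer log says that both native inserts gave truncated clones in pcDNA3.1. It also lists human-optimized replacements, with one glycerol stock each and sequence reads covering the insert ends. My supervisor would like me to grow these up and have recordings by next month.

A rushed comparison could report a species difference that really comes from a damaged plasmid. Optimized copies of these genes can still rearrange, and end reads would miss an internal deletion.

I will therefore fully sequence several colonies, grown at 30 °C in a strain for unstable inserts. Since that precaution may fail, I will also draft genes that share as little DNA sequence with the originals as practical.

Starting from directly sequenced cDNA amplicons, I will choose the most distant synonym for each codon, and use the optimized copies to break ties by moving away from them. After clearing new repeats, promoter-like motifs, extreme GC and rare codon clusters, I will rank drafts by matching bases over coding length and confirm both translations. If separate clones keep rearranging, the lowest-scoring drafts go for synthesis with no further optimization.

The evidence behind this is slim, so each transfection prep gets a digest, complete sequencing and a regrowth test. I will include mock transfections, remembering that intact frog channels can give small currents.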